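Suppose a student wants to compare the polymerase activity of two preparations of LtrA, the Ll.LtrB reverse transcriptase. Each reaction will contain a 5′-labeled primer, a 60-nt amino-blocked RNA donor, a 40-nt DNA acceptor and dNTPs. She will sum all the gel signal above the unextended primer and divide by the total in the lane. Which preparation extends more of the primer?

**1. How is switching usually measured, and what is the flaw?**
The band near 100 nt is credited to the acceptor. However, LtrA also jumps onto other donors, even blocked ones, making similarly sized cDNAs. Measuring acceptor use therefore calls for a lane without acceptor.

**2. Does that flaw affect this student?**
No. She counts every extended primer, and each carries one label whichever templates were copied.

**3. What should she do?**
She should calculate extended signal over total signal as planned, and compare the preparations at equal enzyme concentrations and reaction times.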